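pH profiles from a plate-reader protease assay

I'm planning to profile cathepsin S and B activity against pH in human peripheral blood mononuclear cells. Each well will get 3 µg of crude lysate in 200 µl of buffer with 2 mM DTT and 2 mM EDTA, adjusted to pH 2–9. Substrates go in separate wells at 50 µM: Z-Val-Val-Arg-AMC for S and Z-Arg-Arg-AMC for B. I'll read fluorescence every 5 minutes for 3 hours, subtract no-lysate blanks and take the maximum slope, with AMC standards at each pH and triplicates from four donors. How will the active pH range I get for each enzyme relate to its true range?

You will get the pH range over which the lysate cleaves each substrate, which may differ from either enzyme's true range. The apparent cathepsin S profile is especially unreliable, and either curve could extend into pH values where its intended enzyme contributes little.

The main reason is that these substrates are not exclusive. Z-Val-Val-Arg-AMC is also cleaved by other cysteine cathepsins, including B and L. Mononuclear cells, particularly monocytes, contain plenty of B, so much of the acidic signal assigned to S could come from it. That can shift the apparent optimum and hide the characteristic persistence of S around neutral pH beneath a larger acidic peak.

Z-Arg-Arg-AMC is reasonably selective for B among the cathepsins, but at neutral to alkaline pH, other enzymes that cut after arginine may contribute to either curve. EDTA suppresses metal-dependent enzymes but leaves serine proteases and the proteasome's catalytic sites available. A signal at pH 8–9 therefore would not establish that B or S works there.

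The range can also look too narrow. B cleaves Z-Arg-Arg-AMC relatively poorly at acidic pH, where it still handles other substrates well. In addition, maximum slope says little about stability: B may give a brief initial rate at neutral or mildly alkaline pH and then inactivate, sometimes too quickly for five-minute readings to capture.

Your blanks and AMC standards correct for spontaneous hydrolysis and fluorescence differences, but cannot identify the enzyme. At each pH, add wells with E-64 to define the cysteine protease contribution, CA-074 for B, and a selective S inhibitor such as low-nanomolar LHVS. Run purified B and S alongside to check that the inhibitors remain effective and selective, since CA-074 weakens as pH rises. The activity removed by each selective inhibitor gives your best estimate of that enzyme's profile on that substrate.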